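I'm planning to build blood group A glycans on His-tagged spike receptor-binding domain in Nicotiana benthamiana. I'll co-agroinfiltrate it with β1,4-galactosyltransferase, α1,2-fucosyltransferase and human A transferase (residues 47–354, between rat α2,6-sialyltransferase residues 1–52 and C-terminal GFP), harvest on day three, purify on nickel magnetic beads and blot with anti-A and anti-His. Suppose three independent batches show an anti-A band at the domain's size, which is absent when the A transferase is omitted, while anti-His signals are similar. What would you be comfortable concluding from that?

The omission control carries most of the weight. Both samples contain the domain and the enzymes for making the H precursor, and similar anti-His signals mean the missing band isn't due to missing protein. If anti-A were binding the polypeptide, native plant glycans or H, you would see it in both lanes. Nickel purification and the matching size tie the signal to the domain, and three batches make a chance result unlikely.

The transferase is heavily engineered, so might GFP or the rat targeting sequence impair it or send it to the wrong place? Residues 47–354 retain the catalytic domain, and that sialyltransferase segment is a standard way to reach the late Golgi in plants, where the precursor should be available. More decisively, inactivity or mistargeting would reduce the product. Neither would create an anti-A band that depends on adding the enzyme. That worry could explain a blank blot, but your result would mean enough active enzyme met both its acceptor and UDP-GalNAc. It needn't be working at full efficiency, since you aren't claiming what fraction of the glycans was converted.

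I'd be comfortable concluding that the chimeric A transferase is active in N. benthamiana and that, by day three, this enzyme combination reproducibly produces receptor-binding domain carrying blood group A antigen.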